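To watch RNA in living zebrafish embryos, researchers steer an inactive Cas13 protein to it with a guide RNA. Dye on the guide's protein-binding end can abolish labelling, probably by upsetting folding or recognition, while dye on the opposite end helps.

Similarly, a large purification tag on the A2A adenosine receptor's inner tail blunts its response to activating drugs, probably by hindering its signalling partner. A tag outside the cell is the better bet, checked against untagged receptor. Both labels do harm where their carrier works.

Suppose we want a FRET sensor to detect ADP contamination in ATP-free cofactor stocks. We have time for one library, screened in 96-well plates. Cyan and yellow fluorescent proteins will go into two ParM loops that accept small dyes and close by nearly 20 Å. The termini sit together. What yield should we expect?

Here too, the labels occupy working parts, where bulk can obstruct function. The loops correspond to the guide's binding end and the receptor's tail, and whole proteins probably impair their folding or closure. Expect few hits, which could wrongly discredit ParM.

Room for a dye does not guarantee room for a protein. Although the evidence is limited, ParM's adjacent termini yield more sensors, probably because the fluorophores rotate without needing to separate. Fuse donor and acceptor to the ends of intact ParM. Cross five native or circularly permuted versions of each, and keep those of the 25 pairs whose two emission peaks move reproducibly in opposite directions with ADP.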